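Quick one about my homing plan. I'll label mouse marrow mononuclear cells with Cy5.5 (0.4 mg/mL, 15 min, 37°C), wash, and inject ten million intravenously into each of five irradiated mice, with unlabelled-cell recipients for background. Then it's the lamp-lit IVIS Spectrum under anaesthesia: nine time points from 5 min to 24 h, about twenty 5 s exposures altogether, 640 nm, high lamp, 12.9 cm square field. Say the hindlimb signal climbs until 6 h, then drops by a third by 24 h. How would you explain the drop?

I'd read the drop as a real loss of label from the hindlimb after early homing. Most likely, some of the cells that arrived have died and been cleared or have moved on, while the survivors are shedding and degrading labelled protein. Cy5.5 attached to cell proteins lasts only as long as those proteins and their fragments stay put, so a third less signal needn't mean a third fewer cells.

I did consider whether repeated imaging could bleach the dye or harm the cells, but the light dose is far too small. Twenty 5 s exposures total 100 s. A filtered lamp spread over a 12.9 cm field delivers, as a rough and generous estimate, a milliwatt per square centimetre, or about 0.1 J per square centimetre at the skin, and less inside bone. That works out to roughly a hundred excitations per dye molecule, whereas dyes of this kind typically survive tens of thousands or more. Bleaching should be under about 1%. Cy5.5 is also a poor photosensitiser, and deliberate photodynamic killing generally takes tens of joules per square centimetre with an efficient one. Besides, most of your exposures presumably fall in the first 6 h, while the signal is rising. The imaging isn't causing the decline, and you can keep the schedule.

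Cell division doesn't explain it either. There is little time for it, and splitting dye between daughters that remain in the marrow leaves the total regional signal unchanged.

The curve therefore reflects a changing balance. For the first 6 h, labelled cells arrive from the blood and from temporary lodging in the lungs faster than label is lost. After that, the circulating supply dwindles, and cell clearance, exit and label turnover take over.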